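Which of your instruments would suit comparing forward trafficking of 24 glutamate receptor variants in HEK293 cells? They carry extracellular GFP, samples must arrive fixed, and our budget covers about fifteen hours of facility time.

I'd choose a flow cytometer with a 96-well loader and 488 and 640 nm lasers, though you'll need to confirm which models are available when booking. It measures surface and total receptor in thousands of fixed cells per variant.

Detach cells without trypsin, label live on ice for 30 minutes with Alexa Fluor 647 anti-GFP (titrate from about 1:500), wash, and fix in 2% PFA for 15 minutes. Bring them filtered in PBS, cold and dark, within two days. Collect about 10,000 GFP-positive singlets per well and compare surface-to-GFP ratios at matched expression.

Include wild type, an ER-retained control, untransfected cells and single-color controls on each plate. Three independent transfections in duplicate should take about five to six hours, plus an hour for setup.

The alternatives suit narrower questions:

- A high-content imager is better if the cells tolerate detachment poorly or you need localization for every variant. Allow roughly one to two hours per plate.
- A confocal is best for finding where the three or four most interesting variants are stuck, using ER and Golgi markers. I'd spend the remaining hours here.

Pilot wild type and the retained control first. Surface levels also reflect endocytosis, so confirm hits with a timed delivery assay. If these are NMDA receptors, culture with antagonists so that toxicity doesn't remove the best traffickers.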